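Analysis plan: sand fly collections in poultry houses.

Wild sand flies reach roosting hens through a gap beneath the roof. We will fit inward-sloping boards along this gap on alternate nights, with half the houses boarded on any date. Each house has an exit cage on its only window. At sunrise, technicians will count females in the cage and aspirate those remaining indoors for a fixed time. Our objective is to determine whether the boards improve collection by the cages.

The primary outcome will be the cage count per house-night, T. We will tabulate it beside the indoor count, R, and their sum. The proportion T/(T+R) is secondary, because it can gain some 20 points through a fall in R alone. Alternating the boards does not prevent this.

Negative binomial models, allowing for house and date, will give boarded-to-open ratios and 95% intervals for all three counts. Those ratios will govern our wording.

If T rises while the sum holds or grows, we will call diversion into the cage plausible. If T is flat or lower and R falls, we will write that the proportion rose because fewer flies were found indoors, with no demonstrated gain in capture. A smaller sum would suggest that the boards hinder entry, although this will remain a possibility because arrivals are not counted. A wide interval for T will leave a real gain open.

Evidence for this pattern comes from mosquitoes and is inconsistent across research groups. The analyst should check whether it appears here by plotting both counts for each house.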